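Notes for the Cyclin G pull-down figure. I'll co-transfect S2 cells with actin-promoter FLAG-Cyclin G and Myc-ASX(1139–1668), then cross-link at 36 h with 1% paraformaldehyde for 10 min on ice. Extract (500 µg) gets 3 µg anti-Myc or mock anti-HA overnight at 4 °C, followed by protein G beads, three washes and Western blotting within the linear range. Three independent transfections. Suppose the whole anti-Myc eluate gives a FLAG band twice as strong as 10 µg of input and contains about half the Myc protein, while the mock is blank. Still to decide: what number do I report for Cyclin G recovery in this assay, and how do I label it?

I'll work from the input lane. Ten micrograms is 2% of the 500 µg used for the pull-down. The whole eluate gives twice that FLAG signal within the linear range, so it contains the Cyclin G from 20 µg of extract, or 4% of the input.

Should I correct for capturing only half the Myc protein? Dividing by 0.5 gives 8%, but that estimates how much Cyclin G would come down if all the bait were captured. It assumes that captured and uncaptured bait carry Cyclin G equally, which cross-linking or epitope masking could upset. Since that assumption changes the number twofold and I want actual recovery, I'll give bait recovery separately.

I also wonder whether an overexpressed, tagged ASX fragment might associate with Cyclin G when native ASX in the fly would not. It might, and formaldehyde can preserve indirect or transient contacts. That would matter for a claim of direct or physiological binding, but it cannot change the fraction recovered from these extracts, which is all this number describes.

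Could background account for the band? Sticking to beads or IgG would have to supply a sizeable part of the signal to move the estimate, and the blank anti-HA mock argues against that. There is no appreciable background to subtract.

I'll report about 4% and label the axis "FLAG-Cyclin G co-immunoprecipitated (% of input)", calculating it for each of the three transfections and showing the mean and individual values. The legend will say that this is an anti-Myc immunoprecipitation from formaldehyde-cross-linked S2 cells co-expressing Myc-ASX(1139–1668), that the input lane represents 2% and the whole eluate was loaded, and that no FLAG signal was detected in the mock. It will also state that bait recovery was about 50% and that the value is not corrected for it.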